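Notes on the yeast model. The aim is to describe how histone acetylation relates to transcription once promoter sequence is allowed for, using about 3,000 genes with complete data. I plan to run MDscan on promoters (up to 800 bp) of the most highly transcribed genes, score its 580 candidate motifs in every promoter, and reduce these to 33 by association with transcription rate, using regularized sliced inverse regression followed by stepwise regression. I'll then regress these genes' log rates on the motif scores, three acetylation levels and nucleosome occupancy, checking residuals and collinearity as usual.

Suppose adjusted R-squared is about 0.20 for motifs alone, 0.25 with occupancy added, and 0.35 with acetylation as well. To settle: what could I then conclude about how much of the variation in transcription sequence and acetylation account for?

The obvious reading is that promoter motifs account for about a fifth of the variance in log transcription rate, occupancy adds five percentage points, and acetylation adds another ten.

The motifs, though, are discovered, selected and fitted on the same rates, and adjusted R-squared charges only for the 33 retained. Could the search have manufactured the fit? With 3,000 genes, a useless predictor explains about 1/3,000 of the variance. The best 33 of 580 independent useless predictors would average roughly five times that, giving about 0.06 in total, or 0.05 after adjustment. Where real motifs take many of those places, the gain from selection is smaller. Running MDscan on the top genes adds some optimism beyond this estimate, although short motifs learned from a small subset have limited scope to fit noise across all 3,000. The likely inflation is a few points, well short of 0.20. With only 300 genes, selection alone could have produced the whole figure.

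The acetylation increment is better protected still. Its three variables are specified in advance and would add only about 0.001 by chance. The same motifs appear in both models being compared, and overfitted motifs would tend, if anything, to absorb variation that acetylation could otherwise explain.

The increments do depend on the order of entry. Variation shared by sequence and acetylation is credited to sequence, which suits the aim of describing acetylation once sequence is allowed for. The sequence figure covers only what these motif scores capture in a linear model.

The straightforward reading therefore holds as a description of association. Motifs account for roughly a fifth of the variation in these data, probably somewhat less in new genes. Acetylation accounts for about a further tenth beyond motifs and occupancy, and the full model for about a third.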